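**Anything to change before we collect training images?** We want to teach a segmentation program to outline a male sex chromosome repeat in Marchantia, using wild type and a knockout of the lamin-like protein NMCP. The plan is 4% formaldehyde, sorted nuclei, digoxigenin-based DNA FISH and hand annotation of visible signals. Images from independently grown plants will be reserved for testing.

**Best answer**

People will warn you about overfitting, but your independent test set should expose that.

Both sets, though, define truth as whatever a probe binds after crosslinking. When a target's surroundings block it, the image understates what is there, and the shortfall can differ between groups. Immunologists meet this with Siglec-1, a receptor that one antibody undercounts until the sugars masking it are removed.

For you, the vulnerable group is the knockout. Its diffuse, internal loci could go unannotated, leaving a program that passes its test yet recognizes only compact spots.

Even this abundant repeat can disappear in the mutant under fixation that wild type tolerates, probably because crosslinked DNA is harder to open or reach. Begin with 0.1% formaldehyde instead of 4%, making 20 mL with 125 µL of 16% stock. That recovers the signal but is not a proven optimum, so try 0.3% and 1% in both genotypes too. Start annotating once a shared concentration gives sound DAPI outlines and similarly high detection.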